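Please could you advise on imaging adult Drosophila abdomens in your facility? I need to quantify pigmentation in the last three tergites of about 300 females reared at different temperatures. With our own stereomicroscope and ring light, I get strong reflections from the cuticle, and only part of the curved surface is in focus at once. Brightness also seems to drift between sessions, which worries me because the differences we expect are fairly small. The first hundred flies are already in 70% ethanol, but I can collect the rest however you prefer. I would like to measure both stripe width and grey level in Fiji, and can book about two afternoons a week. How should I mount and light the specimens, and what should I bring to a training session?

I would use diffuse light, focus stacking and a grey standard.

1. Store the remaining flies in 70% ethanol for similar times, matching adult age (say five days), so preservation isn't confounded with temperature.
2. Remove wings and pin flies dorsal side up on silicone, fully submerged in 70% ethanol to suppress glare.
3. Surround them with a tracing paper diffuser, adding crossed polarisers if needed.
4. Warm the lamp for 20 minutes, fix exposure, gain and white balance, and photograph the standard each session.
5. Stack about 10 to 15 planes, saving linear TIFFs. In Fiji, normalise grey levels to the standard and express stripe width relative to tergite length.

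Bring spare flies, including your palest and darkest, forceps and example images. Mix temperatures within sessions, and reimage five flies each time to check drift.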